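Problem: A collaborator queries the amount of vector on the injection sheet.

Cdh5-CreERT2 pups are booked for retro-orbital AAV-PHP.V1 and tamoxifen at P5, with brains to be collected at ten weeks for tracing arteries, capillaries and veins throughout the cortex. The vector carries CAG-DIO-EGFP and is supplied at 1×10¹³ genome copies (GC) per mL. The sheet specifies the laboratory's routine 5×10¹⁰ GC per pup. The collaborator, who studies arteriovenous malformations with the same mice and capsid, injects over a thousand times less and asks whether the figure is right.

Copying the collaborator's dose would leave nearly all the vessels unlabelled and make tracing impossible.

Such tiny doses are needed when the vector carries Cre-dependent KRAS(G12D) and the aim is a few separate malformations in mice that reach adulthood. Rare transduction events then seed whole lesions, so about 3×10⁷ GC yields a couple per brain, while even 1×10⁹ GC yields dozens and reduces survival.

This vector carries EGFP. It marks the cells it enters and does not drive malformations, so there is no lesion count to hold down. Widespread transduction is the purpose of the experiment, and the routine gene-delivery dose is the right choice. Proceed as planned.

1. Check the tube label and titre against the lot certificate, as for any injection.

2. Mix one part stock with one part PBS containing 0.001% Pluronic F-68. This gives 5×10¹² GC/mL, so 10 µL delivers 5×10¹⁰ GC.

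3. Anaesthetise each P5 pup and inject 10 µL retro-orbitally. Give 100 µg tamoxifen in corn oil subcutaneously in the same session.

4. Warm the pups until they recover, return them to the dam, and follow their weight and condition as usual.

5. Include Cre-negative littermates given vector and tamoxifen, which will reveal any expression that does not depend on Cre.

6. If the lot is new, examine a few brains after about three weeks. Counterstain with an endothelial marker such as CD31 and check coverage in each vessel type. Check again at ten weeks, because AAV genomes are diluted as growing endothelium divides.

7. Collect the remaining brains and trace the vessels. If labelling is patchy, review injection quality, tamoxifen delivery and titre before adjusting the dose.

Base animal numbers on the variability of the tracing measurements and the usual allowance for failed injections. No extra pups are needed to cover lesion-free brains.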